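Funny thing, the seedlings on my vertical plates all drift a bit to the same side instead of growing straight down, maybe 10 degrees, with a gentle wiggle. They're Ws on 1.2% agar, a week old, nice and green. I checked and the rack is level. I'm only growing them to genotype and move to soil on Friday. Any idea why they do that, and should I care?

That's normal root skewing and waving, and you needn't care for genotyping. Root tips twist slightly as they grow, with a consistent handedness. On firm agar, that twist combines with friction and gravity sensing to give a sideways drift and a wiggle. Ws is well known for skewing more than Col-0, so 10 degrees is unremarkable even on a level rack.

Go ahead and move them on Friday. Lift each from under the cotyledons into damp soil, and keep them covered for two or three days while they adjust to drier air.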